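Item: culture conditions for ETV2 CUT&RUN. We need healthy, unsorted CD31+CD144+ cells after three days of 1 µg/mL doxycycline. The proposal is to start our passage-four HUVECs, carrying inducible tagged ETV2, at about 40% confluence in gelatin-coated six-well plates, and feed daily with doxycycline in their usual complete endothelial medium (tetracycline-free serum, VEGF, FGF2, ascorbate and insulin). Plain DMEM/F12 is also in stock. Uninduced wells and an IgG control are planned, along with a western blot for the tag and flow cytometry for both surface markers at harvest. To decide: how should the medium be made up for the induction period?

Flow cytometry will register CD31 and CD144 on the cell surface, and the team wants that to mean the whole well is suitable for CUT&RUN without sorting. What has to happen over three days for that to be true?

If the starting cells were pluripotent cells or fibroblasts, ETV2 would have to create an endothelial identity, and the medium would have to support that conversion. HUVECs already carry both markers, and at passage four they should retain them. The medium only has to keep them healthy while doxycycline turns on the transgene. It follows that double positivity says nothing about induction, but the western blot for the tag covers that.

Could the growth factors confuse the binding profile? CUT&RUN registers DNA released near the antibody's target, and VEGF and FGF2 signalling can influence ETS factor activity and chromatin accessibility. The map will therefore describe ETV2 binding in growing endothelial cells, which fits the stated need. Uninduced wells receive the same factors, and IgG shows background cleavage. Tetracycline-free serum removes the main medium-related cause of unintended induction.

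Would plain DMEM/F12 give anything cleaner? Three days without serum or growth factors would probably cause substantial HUVEC death and detachment. That would reduce yield and add fragmented DNA to an assay that depends on low background, so the simpler medium carries much the greater risk.

The remaining conditions give little cause for concern. Cells started at 40% may approach confluence by harvest, which endothelial cells tolerate well and which favours CD144 at their junctions. Doxycycline at 1 µg/mL is an ordinary induction dose, and daily feeding replenishes both the drug and the labile growth factors. Ascorbate and insulin are already part of these cells' routine, so withdrawing them would introduce a change with no evident benefit.

Make up the usual complete endothelial medium with all its supplements, add doxycycline to 1 µg/mL, and feed daily as proposed, giving uninduced wells the same medium without doxycycline.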